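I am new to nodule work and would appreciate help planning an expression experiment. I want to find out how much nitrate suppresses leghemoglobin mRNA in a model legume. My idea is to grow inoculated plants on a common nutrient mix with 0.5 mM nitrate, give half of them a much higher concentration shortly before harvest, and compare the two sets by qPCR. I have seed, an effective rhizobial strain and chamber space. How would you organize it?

Make one change before sowing: take the nitrate out of your basic mix. People use 0.5 mM because nodules still form, but leghemoglobin genes can respond to that little. In Lotus japonicus, expect two days of it to remove something like half the mRNA, depending on the gene. Your untreated plants could start out partly repressed.

If the mix removes a fraction f, you observe the true fold repression × (1 − f). With half already gone, a tenfold effect would look fivefold, however many replicates you ran.

Here is how I would proceed.

1. Feed a nitrogen-free solution from inoculation for four weeks. Your effective strain will provide the nitrogen.
2. Split the plants for the last two days. Leave your controls without nitrate, give a second set 5 or 10 mM KNO₃, and give a third the same concentration of KCl. Give a fourth 0.5 mM KNO₃ as a treatment in its own right.
3. Sample them all together, since nodule age also shifts expression.
4. Quantify the leghemoglobin genes individually, or an abundant, less responsive one may mask the others. Use untranslated regions to distinguish nearly identical copies.
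5. Adjust for primer efficiency, then normalize to the geometric mean of two references that your treatments leave unchanged.
6. Express every result relative to the plants without nitrate. To find f for a gene, divide its level at 0.5 mM by its level at zero and subtract the answer from one.
7. Look for little change with KCl and an increase in class 1 phytoglobin with high nitrate. These help exclude salt effects and overall RNA loss.

The evidence covers brief treatments in one species, so let your fourth set tell you how sensitive your plant is. Add plants fed 0.5 mM continuously if that condition matters to you, and measure protein or fixation directly before concluding that either has fallen.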